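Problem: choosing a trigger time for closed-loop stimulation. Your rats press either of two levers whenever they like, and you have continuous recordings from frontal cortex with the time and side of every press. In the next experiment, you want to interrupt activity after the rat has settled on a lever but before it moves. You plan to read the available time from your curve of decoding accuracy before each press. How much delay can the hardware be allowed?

Do not set the delay from that curve. Slow activity selected by a press stays separable backward in time, so the apparent lead may only reflect how slowly activity relaxes.

Replay whole sessions, cutting past-only windows at regular times. Label each left, right or nothing within several horizons, keeping natural frequencies. Design around horizons where activity lowers held-out log loss against a model without it, scoring side and timing separately.

Check the original curve against simulated activity with matching dynamics and randomly gated presses. Shuffling labels cannot provide that check.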